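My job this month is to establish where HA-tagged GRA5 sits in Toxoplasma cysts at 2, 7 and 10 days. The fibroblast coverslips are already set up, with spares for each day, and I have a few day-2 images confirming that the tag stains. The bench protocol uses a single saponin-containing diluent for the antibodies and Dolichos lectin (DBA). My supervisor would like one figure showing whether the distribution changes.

That diluent worries me. Older cysts can lose peripheral GRA5 in even 0.01% saponin, which I could mistake for inward movement. After fixation, I'll apply 0.01% saponin once for 10 minutes, then block, stain and wash without detergent.

This won't reveal 1- to 3-day walls with DBA, so every age also gets spares kept in 0.01% saponin or 0.2% Triton X-100. I'll pick cysts by transmitted light and a bradyzoite marker. If only the pulsed mature cysts keep their rims, I'll suspect extraction.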